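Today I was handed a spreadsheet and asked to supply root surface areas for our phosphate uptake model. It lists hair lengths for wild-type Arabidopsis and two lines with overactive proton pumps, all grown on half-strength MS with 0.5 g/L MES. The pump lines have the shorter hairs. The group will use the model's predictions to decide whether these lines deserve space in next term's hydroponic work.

I could convert these lengths straight into areas, but hair area scales with length, so any misleading ranking would pass into the decision. These roots release extra acid, and 0.5 g/L MES cannot hold the pH against it. Acidic medium shortens hairs. Where pH holds steady, the same lines might have the longest hairs, so I need lengths at two buffer strengths first.

1. For one litre, I will dissolve 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES, counting any MES already in the salts. That gives 10 mM. I will adjust to pH 5.7 with KOH, bring to volume, add 8 g agar and autoclave.
2. I will pour matching 0.5 g/L plates, evening out potassium with KCl because activated lines are sensitive to high potassium.
3. I will sow all genotypes on both media together. Wild type will also go on a series from pH 5.7 to 5.0, showing me what acidity alone does.
4. On day three, I will measure several hundred hairs per group, with plates as replicates. If the microscope is free, I will follow about ten hairs per genotype for eight to ten hours to separate speed from duration.
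5. I will calculate mutant minus wild-type length on each medium and test the genotype-by-buffer interaction. If the deficit closes or flips at 10 mM, the spreadsheet probably reflects acidified agar.
6. I will confirm acid release with spare seedlings on 0.006% bromocresol purple at pH 6.5, which yellows near pH 5.2. Since 10 mM is only a working value, I will try more if those strongly buffered plates still acidify, checking that wild type grows normally.

Then I can run the model with each set of lengths, favouring the buffered set if our tanks will have pH control. Evidence for the reversal is narrow, so I must see it in our lines before assuming it. I also must not scale down whole roots, because the shortening does not extend to primary or lateral roots.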